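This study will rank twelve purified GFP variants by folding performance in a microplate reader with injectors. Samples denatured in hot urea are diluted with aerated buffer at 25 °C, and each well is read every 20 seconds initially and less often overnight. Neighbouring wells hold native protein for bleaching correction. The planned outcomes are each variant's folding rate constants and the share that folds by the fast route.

Fluorescence regained after denaturation can include chromophore maturation, even when the protein was never deliberately reduced. This typically contributes 10–20% of recovery, so counting it as folding would shrink each folding fraction by that proportion and could reorder the ranking.

Every variant will therefore have companion wells containing protein denatured with 5 mM dithionite and diluted into aerated, dithionite-free buffer. A single exponential will give its maturation rate, kmat. Recordings will cover about five maturation half-times.

Unreduced wells will be fitted to F = ΣAi[1 − exp(−ki·t)] with three free rates, dropping an unsupported third term. Where the slowest rate, k3, agrees with that variant's kmat, ranking will use A1/(A1 + A2), and A3/(A1 + A2 + A3) will be tabulated as maturation. Disagreement will prompt checks for aggregation or trapped intermediates. Where kmat approaches k2, we will fix k3 at kmat and flag the amplitudes as uncertain.

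Because the immature population is inferred, we will plot k3 against kmat across the panel. Agreement among variants with different maturation rates is stronger support than any single match.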